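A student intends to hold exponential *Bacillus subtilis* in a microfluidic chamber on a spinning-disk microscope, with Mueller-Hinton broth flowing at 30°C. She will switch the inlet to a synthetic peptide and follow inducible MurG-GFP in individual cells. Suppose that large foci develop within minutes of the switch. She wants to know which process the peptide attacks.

**Do the foci demonstrate wall inhibition?** They do not. Vancomycin and nisin cause them, but so does the ionophore valinomycin, probably by merging the fluid membrane domains that carry MurG.

**Which measurement separates these cases?** She should superimpose GFP-MreB frames captured 30 seconds apart, ignoring clustered or detached protein. Motion ceases with vancomycin and nisin but survives valinomycin.

**How should she decide?** She should repeat the switch with GFP-MreB cells, test depolarization using both GFP-MinD and DiSC3(5), and conclude that wall synthesis stalls only if membrane-bound MreB comes to rest.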